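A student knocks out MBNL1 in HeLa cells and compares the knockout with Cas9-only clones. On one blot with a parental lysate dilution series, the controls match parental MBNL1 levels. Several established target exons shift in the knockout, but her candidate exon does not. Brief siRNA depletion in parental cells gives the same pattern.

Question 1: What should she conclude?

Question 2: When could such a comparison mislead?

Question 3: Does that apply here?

Answer 1: She should report that MBNL1 has little influence on this exon under these conditions.

Answer 2: It can mislead when control clones emerge from selection with far less protein than the parental line, despite showing a band. Comparing little protein with none may reveal only the most sensitive targets.

Answer 3: It does not, because her controls match the parental level, so she tested the full drop from normal to zero. Known targets responded and acute depletion agreed, so the ordinary reading stands.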